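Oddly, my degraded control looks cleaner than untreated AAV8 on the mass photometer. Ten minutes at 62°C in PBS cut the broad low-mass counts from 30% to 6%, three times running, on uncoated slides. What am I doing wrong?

You're probably doing nothing wrong in the heating step. The likeliest explanation is that the low-mass counts in your untreated sample are a surface artefact. Intact AAV8 binds and unbinds on bare glass in PBS, and these brief contacts appear to get recorded as smaller particles. Heating above roughly 60°C makes the capsids stick, probably by exposing the positively charged VP1 and VP2 N-termini, so a damaged sample can look cleaner. Neither a blank nor the untreated sample therefore gives a baseline you can subtract. Also, 62°C is roughly ten degrees below AAV8's melting point, so most shells should survive.

Compare the movies first, keeping negative masses in the histograms. Streaks, flickering spots and a negative-mass smear mainly in the untreated sample would point to poor binding. In mirrored capsid windows, unbinding/(binding + unbinding) should drop towards zero after heating. Then run both samples at about 1e11 particles/mL on coated slides. Apply 0.01% poly-L-lysine for 30 seconds, rinse well with ultrapure water and blow dry, and include a blank and calibrant on that surface. If the untreated smear drops to around the heated level, use coated slides from now on. APTES is the alternative if polylysine gives a high background.

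If the difference persists, heat may be removing real contaminants by making them aggregate or stick to the tube. Collect the capsid peak of the untreated material by SEC and remeasure it, which should remove a real contaminant but leave an artefact. A silver-stained gel will help identify extra protein. Compare absolute counts as well as percentages, because more capsid landings alone will shrink the low-mass fraction.

For a properly degraded control, try 10 minutes each at 65, 70 and 75°C in low-binding tubes, alongside an unheated aliquot handled identically. Choose the condition that clearly reduces the full-capsid peak while leaving enough particles to count. Even 60°C can produce large aggregates that mass photometry misses, so check how much absorbance a low-speed spin removes. Confirm the damage by qPCR after DNase treatment, which should show fewer protected genomes. Measure a nuclease-treated portion too, since polylysine captures released DNA, and a capsid with its ejected genome still tethered can read as full until digestion. Confirm any apparent fragments by AUC before reporting them.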